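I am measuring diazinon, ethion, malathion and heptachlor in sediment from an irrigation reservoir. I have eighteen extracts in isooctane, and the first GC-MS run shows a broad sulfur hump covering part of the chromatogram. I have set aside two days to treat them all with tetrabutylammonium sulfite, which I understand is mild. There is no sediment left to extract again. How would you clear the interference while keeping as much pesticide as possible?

Try coarse copper granules first. Copper's reputation for destroying these pesticides comes from fine powder. With granules, expect about 85–90% recovery from solvent, whereas sulfite takes more work and is no gentler overall.

Activate high-purity, 10–40 mesh granules with concentrated hydrochloric acid. Rinse three times each with ultrapure water, methanol and dichloromethane, in that order. Add half-teaspoon portions until fresh copper stays bright, refrigerate overnight, and top up if darkening continues.

Evidence covers only solvent, so first confirm sulfur removal and recovery in spiked aliquots, subtracting native pesticide.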